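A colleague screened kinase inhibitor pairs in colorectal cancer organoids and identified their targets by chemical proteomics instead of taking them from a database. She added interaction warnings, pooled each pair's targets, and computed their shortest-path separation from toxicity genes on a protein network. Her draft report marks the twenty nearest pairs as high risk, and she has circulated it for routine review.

Remove the risk labels first. Raw separation tends to put synergistic, unflagged pairs closer than antagonistic, flagged ones to both cancer and toxicity genes, and measuring targets experimentally does not make distance a safety readout.

Rescore with a random walk from the pooled targets, using restart probability 0.5. Take non-seed genes above the elbow of the ranked probabilities into positive-tailed, preranked enrichment. Check that synergistic pairs favor disease sets while adverse pairs favor general toxicity and liver injury. Withhold cardiac and neurological conclusions, since those scores can still point backward.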